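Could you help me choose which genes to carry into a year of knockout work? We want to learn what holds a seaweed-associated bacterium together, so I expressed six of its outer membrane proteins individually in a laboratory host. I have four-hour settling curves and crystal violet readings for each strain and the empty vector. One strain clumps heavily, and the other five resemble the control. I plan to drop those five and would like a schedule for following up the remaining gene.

Keep all six on the list until you have tested how readily packed cells come apart. Your settling curves depend on cells meeting in suspension and building clumps that sink, while crystal violet depends on attachment to a surface. A protein that holds cells only after close contact could fail both tests. Settling is adequate for your strong clumper, but schedule this first for the other five.

1. Grow them and the empty-vector strain to late exponential phase, then dilute to OD600 0.5 in growth medium.
2. Spin 5 mL of each in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C.
3. Keep each pellet intact beneath its supernatant. This matters most, because resuspending it destroys what you need to measure.
4. Roll the tubes at 33 rpm at room temperature. At 0, 30, 45, 60, 90 and 120 minutes, read the OD600 of three 100 µL samples from the top.
5. Finally, resuspend completely and compare total OD, since poor growth or lysis could imitate cohesion.
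6. Complete at least three independent experiments, with four-hour settling alongside.

For each strain in each experiment, calculate AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Compare these areas by one-way ANOVA and Tukey's test, using experiments as replicates. A smaller area means slower release.

These settings have had little testing, so first adjust the spin and timing until your control disperses gradually over several readings.

Then choose your knockouts. Retain candidates that slow dispersal, remembering that packing or tube adhesion could contribute and that a natural role remains unproven. Count a candidate as negative only if you have confirmed surface display and the confidence interval for its AUC difference falls within a margin you set in advance.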